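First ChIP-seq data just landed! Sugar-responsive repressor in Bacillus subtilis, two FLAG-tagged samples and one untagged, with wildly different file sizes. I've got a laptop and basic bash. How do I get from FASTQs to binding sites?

Align with Bowtie2 and call peaks with MACS3, using the untagged sample as your control. A laptop is plenty.

1. Install fastp, bowtie2, samtools, macs3, deeptools and bedtools through Bioconda (use WSL on Windows).

2. Trim with fastp and note the read counts. Two to five million per sample is ample.

3. Index your strain's genome (NC_000964.3 for 168), align, then sort and index with samtools.

4. Call each replicate separately: `macs3 callpeak -t rep1.bam -c untagged.bam -f BAMPE -g 4.2e6 --keep-dup all -q 0.01 -n rep1`. For single-end reads, use `-f BAM --nomodel --extsize 200`. Keep duplicates, because on such a small genome, removing them flattens real peaks.

5. Make tracks with `bamCoverage --normalizeUsing CPM --binSize 10` and inspect them in IGV. Distrust peaks shared with the untagged sample, especially at rRNA and other highly transcribed genes.

6. Keep peaks found in both replicates with `bedtools intersect`, then submit 100 bp around each summit to MEME online, looking for a palindrome.

Unequal file sizes are usually fine, but MACS scales the larger sample down, so a tiny control costs sensitivity. If yours is well under a million reads, compare with a run without it and consider sequencing more. If a tagged sample is ten or more times deeper than the control and gives few peaks, scaling may be hiding sites. Check by calling a few random subsets near the control's depth (`samtools view -b -s 1.1` keeps a tenth; change the first digit for each draw).

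A handful of sites could be the whole answer. If even known targets are missing, check whether your medium contained the inducing sugar.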